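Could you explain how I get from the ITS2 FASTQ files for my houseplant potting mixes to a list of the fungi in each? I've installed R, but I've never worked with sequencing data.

Use the R package DADA2 and follow its online ITS Pipeline Workflow, which provides code you can adapt. Assuming Illumina data, you should have two FASTQ files per mix, marked R1 and R2, holding reads from opposite ends of the DNA.

Install DADA2 through Bioconductor and the separate program cutadapt, then download the UNITE general FASTA release, a reference library of fungal sequences. Ask your sequencing provider which primers were used and whether they've been removed.

The workflow removes primers, discards poor reads, corrects errors, joins each pair and removes PCR artefacts called chimeras. Start with its settings, and don't cut reads to a fixed length, because ITS2 varies naturally. Try two samples first. If any mix loses many reads at one step, check that step before continuing. Losses at filtering or joining can hide fungi such as Trichoderma, whose read quality can collapse partway along. In that case, rerun all samples, adding the program Trimmomatic (paired-end mode, SLIDINGWINDOW:5:20) after primer removal to cut each read where its quality drops, and compare the results.

You'll get counts of each distinct sequence, called an ASV, and assignTaxonomy will name them using UNITE. Match names to counts, total them by genus for each mix, and save the result with write.csv. If installation defeats you, the Galaxy website runs the same tools in a browser.

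Trust genera more than species, and expect some unidentified fungi. Counts only roughly reflect abundance, and anything plentiful in a blank control may be contamination. DNA also persists from dead fungi, so a pathogen's name doesn't mean your plant is sick.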